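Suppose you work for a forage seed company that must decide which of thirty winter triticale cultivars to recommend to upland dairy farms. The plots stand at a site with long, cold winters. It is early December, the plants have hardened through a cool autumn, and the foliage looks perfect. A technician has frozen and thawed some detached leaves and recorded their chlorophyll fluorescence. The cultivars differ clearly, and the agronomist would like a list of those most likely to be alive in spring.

A list drawn up today could put tender cultivars near the top. Freshly hardened leaves usually predict survival weakly, if at all. Their thylakoid membranes may need natural freezing before they reflect the whole plant's tolerance, although that explanation is unproven.

So your biggest decision is the date. Go back after weeks of frost, around February, before growth resumes. Pick about ten visibly undamaged leaves per cultivar across the replicates, and bag them with ice to start freezing. In darkness, cool them from 0 to −18 °C at 1.5 °C per hour, hold for four hours, and rewarm at the same rate to 2 °C. Dark-adapt them for 30 minutes at room temperature. Under a saturating pulse, record Fo, F300 at 300 microseconds, FJ at 2 milliseconds, and Fm.

Now calculate φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). These give you four indicators. Trapping is φPo × Fo. Electron transport is trapping times (1 − VJ). The two reaction-center densities are φPo × (VJ/Mo) multiplied by Fo and by Fm, respectively. Higher means hardier, and these are more consistent guides than Fv/Fm.

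Can you judge the run before anything has died? You can screen it. Calculate dissipation, which is Fo minus trapping, and correlate it with each indicator across cultivar means, within one species and date. All four correlations should be negative. Positive or mixed signs suggest too little field acclimation, so sample again later.

If that passes, look for strong positive correlations with electron transport per reaction center, (Mo/VJ)(1 − VJ). Their absence warns of heavy field damage, though the ranking may still be useful.

Both checks were devised in hindsight, and the timing may not suit mild climates. Before advising farmers, confirm your favorites by freezing whole plants and scoring regrowth.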